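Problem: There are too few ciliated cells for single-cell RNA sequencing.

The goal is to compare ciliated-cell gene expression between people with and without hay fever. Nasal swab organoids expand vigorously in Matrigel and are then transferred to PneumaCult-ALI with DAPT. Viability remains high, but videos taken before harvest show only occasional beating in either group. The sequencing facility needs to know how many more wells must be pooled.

Likely cause: The organoids may have entered differentiation without lumens. Nasal cultures, unlike lung cultures, are mostly solid during expansion, which probably denies cilia room to develop on the inner surface. Pooling more wells just collects more poorly ciliated material. Look for cavities before scaling up or extending DAPT.

Remedy: Restart with organoids expanded for about ten days.

1. Image them, then withdraw all growth factors and inhibitors for four days. Use Advanced DMEM/F-12 plus 1% each of HEPES, GlutaMAX and penicillin/streptomycin, renewed after two days.
2. Confirm that lumens have become both larger and more common.
3. Begin complete PneumaCult-ALI containing 10 µM DAPT, feeding on alternate days.
4. After another 6–10 days, score beating across all organoids and confirm with acetylated tubulin staining. Estimate the wells needed from this material, and harvest both groups on the same schedule.

Limits: The evidence is observational, and laboratories disagree, so pilot this beside a direct switch before paying for sequencing. Do not substitute Transwells for difficult donors, because monolayers contain fewer basal cells and would confound the comparison.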